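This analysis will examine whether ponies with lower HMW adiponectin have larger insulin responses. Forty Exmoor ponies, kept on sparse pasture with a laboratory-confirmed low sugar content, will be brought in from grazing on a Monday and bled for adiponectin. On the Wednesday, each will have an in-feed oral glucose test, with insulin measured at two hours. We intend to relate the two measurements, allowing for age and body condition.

HMW adiponectin values will be used as measured. They would be unsuitable as resting values if taken two hours into the glucose test, when concentrations are often raised, or after a meal very high in sugar and starch. Here they come from Monday's draw after low-sugar grazing, which is a reasonable way to sample ponies. Wednesday's two-hour tube is the correct one for the insulin response.

We will therefore regress log insulin on log HMW adiponectin, age and body condition, and report the slope with its 95% confidence interval.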